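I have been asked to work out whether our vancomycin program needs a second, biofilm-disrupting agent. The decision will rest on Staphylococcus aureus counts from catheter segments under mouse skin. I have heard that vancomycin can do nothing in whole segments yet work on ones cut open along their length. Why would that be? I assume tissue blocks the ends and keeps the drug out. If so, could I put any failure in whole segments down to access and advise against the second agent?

The contrast is real: vancomycin can fail in whole segments and lower counts on split ones. My explanation is only a possibility, though. Tissue and immune cells might plug a lumen that has no blood flow, letting little drug in. The difference might also be variation between runs, which affects split pieces too. I cannot base the recommendation on an assumed blockage.

I need both forms in the same mice. I will split half the segments before inoculation and implant them lumen down, in pockets separate from the whole ones. Once untreated counts plateau, around day 3 in dexamethasone-treated Balb/c mice, several animals will get vehicle and several will get intraperitoneal vancomycin at 55 mg/kg twice daily for five days. I will note plugging and orientation, average log10 CFU per animal for each form, subtract treated from vehicle means, and repeat the run.

If neither form responds, I will check dose, susceptibility and biofilm tolerance before recommending a partner drug. If both respond similarly, I will assess the partner on whole segments. If split ones respond clearly better, I will use those to measure what it adds against tissue-exposed biofilm.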